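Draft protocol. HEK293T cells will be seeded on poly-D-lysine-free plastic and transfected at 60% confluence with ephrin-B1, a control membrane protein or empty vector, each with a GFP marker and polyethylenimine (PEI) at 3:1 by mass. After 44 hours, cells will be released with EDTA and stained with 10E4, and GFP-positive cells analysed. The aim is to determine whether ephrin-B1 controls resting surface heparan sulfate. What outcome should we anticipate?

Comments. Uneven transfection efficiency is the familiar objection, and the GFP gate largely answers it.

However, every sample passes through a step that perturbs the endpoint, and none shows the unperturbed state. In any such design, losing less is indistinguishable from gaining more.

PEI causes cells to internalize heparan sulfate proteoglycans. Anticipate brighter staining with ephrin-B1 than with either control, probably because it restrains that loss, though the evidence is mostly qualitative. A uniform PEI ratio cannot cancel an effect that one plasmid modifies, so the result would not establish a higher resting level. Revise as follows.

1. Deliver all three plasmids with Lipofectamine as the primary comparison, keeping PEI in parallel.
2. Add untreated cells, and harvest everything together.
3. Check that the lipid empty-vector sample matches untreated cells. If it is dimmer, try electroporation.
4. Confirm similar surface ephrin-B1 across reagents with a probe that does not bind heparan sulfate.
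5. Accept a resting increase if it appears with both reagents and exceeds untreated cells. Report a recovery toward untreated levels seen only with PEI as PEI-dependent, suggesting protection.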